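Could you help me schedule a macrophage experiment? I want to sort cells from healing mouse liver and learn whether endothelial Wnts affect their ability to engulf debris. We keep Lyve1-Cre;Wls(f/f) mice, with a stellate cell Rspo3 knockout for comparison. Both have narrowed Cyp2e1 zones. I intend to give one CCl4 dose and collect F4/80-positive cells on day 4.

The usual plan treats narrow Cyp2e1 zones as promising modest lesions, but staining does not establish susceptibility. Your Rspo3 line should develop reduced necrosis, whereas your Wls line may have no detectable injury or infiltrate. You could end up comparing resting macrophages with recruited ones.

First, measure ALT/AST and necrosis in each line beside identically dosed controls. For the Wls question, move to Cdh5-CreERT2 and start three daily tamoxifen doses after CCl4. Sort cells only once day 2 enzymes confirm similar injury in mutants and Cre-only controls.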